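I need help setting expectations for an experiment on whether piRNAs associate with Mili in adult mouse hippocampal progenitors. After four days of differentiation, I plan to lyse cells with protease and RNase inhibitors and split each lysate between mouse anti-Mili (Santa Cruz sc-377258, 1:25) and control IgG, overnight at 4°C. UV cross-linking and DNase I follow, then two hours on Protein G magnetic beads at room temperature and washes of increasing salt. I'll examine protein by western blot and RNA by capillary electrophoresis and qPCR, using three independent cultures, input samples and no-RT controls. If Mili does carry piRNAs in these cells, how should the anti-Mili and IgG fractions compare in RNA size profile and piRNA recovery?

Your comparison depends on the antibody capturing Mili, since IgG measures general stickiness but cannot reveal cross-reactivity. To mislead you, though, an off-target protein would need to resemble Mili on the blot, at about 110 kDa, and bring down piRNA-sized RNAs. That is unlikely without some specific sign of trouble, and a Mili knockdown would confirm the attribution.

Cross-linking after the overnight incubation could also capture associations formed in the lysate. Mature piRNAs are loaded during processing and held tightly, however, so substantial exchange is unlikely. Do use proteinase K before extraction to release cross-linked RNA.

If Mili carries piRNAs, you should see Mili protein and an enriched RNA population at roughly 25–30 nucleotides, probably centred near 26–28, in the anti-Mili fraction. IgG should give little RNA and no comparable peak, although both fractions may contain some longer background RNA. Candidate piRNAs should show clearly higher recovery as a percentage of input with anti-Mili, with negative no-RT controls and little enrichment of an unrelated small RNA. Yields will probably be far below those from testis, so use a small-RNA electrophoresis assay and expect qPCR to detect enrichment even if the peak is faint.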